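Calcium precipitation is meant to recover alginate from seaweed extract so that it can be weighed. I read that after mild extraction, much of the solid can be other material, including fucose-rich polysaccharide. Only analysing its composition tells how much deserves the name.

Thiol capping is meant to preserve free cysteine for mass spectrometry. Yet the reagent also captures cysteine that was reversibly bound to pyruvate, so the free pool looks too large. Both methods, I notice, gather more than their labels admit.

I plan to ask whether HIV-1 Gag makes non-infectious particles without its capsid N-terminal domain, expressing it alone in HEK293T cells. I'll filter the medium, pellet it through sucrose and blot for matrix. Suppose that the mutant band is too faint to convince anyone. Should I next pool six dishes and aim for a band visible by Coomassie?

Scaling up would still leave me identifying a product by how I collected it. An unselective collection overstates its intended ingredient, and collecting more increases the extras as well.

My pellet is like the seaweed solid, particles are the alginate, and the extras are probably vesicles or membrane fragments loaded with aggregated Gag. I could turn an honest doubt into a false claim of assembly. The match has a limit, though. Chemical analysis separates the seaweed components, and a different extraction helps with cysteine, but both of my components contain the same protein. I need to distinguish them by shape.

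Even a Coomassie band from this mutant can come with no recognizable particles. My next step is therefore thin-section electron microscopy of cells fixed around 48 hours, beside full-length and empty-vector controls. I'll survey the plasma membrane, cytoplasm and extracellular space in separate transfections, since tethered or internal particles could also explain weak release. I'll image the pellet if the readouts conflict, and won't write "dispensable" without seeing particles.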